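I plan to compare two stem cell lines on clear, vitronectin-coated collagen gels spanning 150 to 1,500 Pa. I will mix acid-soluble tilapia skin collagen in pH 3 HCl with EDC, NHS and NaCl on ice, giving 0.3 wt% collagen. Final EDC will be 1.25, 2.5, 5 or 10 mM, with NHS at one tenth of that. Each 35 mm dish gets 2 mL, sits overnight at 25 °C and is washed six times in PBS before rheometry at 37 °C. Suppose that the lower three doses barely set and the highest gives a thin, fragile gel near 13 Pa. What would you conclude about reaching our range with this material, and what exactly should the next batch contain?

A 13 Pa gel could suggest that 0.3% collagen is too dilute for your range. However, three barely set doses followed by a fragile solid look more like a network just crossing its gel point, above which stiffness can rise steeply. You have seen no plateau.

Could 10 mM EDC already be saturating? Collagen carries roughly 1.2 mmol of carboxyl groups per gram, so 3 g/L × 1.2 mmol/g gives 3.6 mM. That apparent excess of EDC is misleading, because in acid it hydrolyses quickly while nearly all the amines are protonated and unreactive. Many links that do form will lie within one molecule and add little stiffness.

Neutralizing would improve coupling, but would also encourage fibrils that could cloud the gel. More collagen would probably help, but would increase viscosity without addressing the inefficient coupling. Melting is another possibility, since tilapia collagen denatures near 37 °C. It could have lowered your reading, but would not explain poor setting at 25 °C, and further crosslinking should stabilize the helices.

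Could more EDC eventually soften the gel? It might, by capping carboxyl groups as N-acylureas or setting the mixture before it is uniform. That favours a broad series over one large dose.

I would conclude that the material is probably undercrosslinked and that your range remains plausible. Make the next batch with 10, 20, 40, 60, 80 and 100 mM EDC, paired with 1, 2, 4, 6, 8 and 10 mM NHS. Keep 0.3% collagen, the pH 3 HCl, your NaCl concentration, the 2 mL volume, curing and washes unchanged.

I am fairly confident that you will get clear gels reaching hundreds of pascals, but less sure of 1,500 Pa. Because stiffness may peak within the series, choose your culture recipes from the rising part of the curve measured at 37 °C.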